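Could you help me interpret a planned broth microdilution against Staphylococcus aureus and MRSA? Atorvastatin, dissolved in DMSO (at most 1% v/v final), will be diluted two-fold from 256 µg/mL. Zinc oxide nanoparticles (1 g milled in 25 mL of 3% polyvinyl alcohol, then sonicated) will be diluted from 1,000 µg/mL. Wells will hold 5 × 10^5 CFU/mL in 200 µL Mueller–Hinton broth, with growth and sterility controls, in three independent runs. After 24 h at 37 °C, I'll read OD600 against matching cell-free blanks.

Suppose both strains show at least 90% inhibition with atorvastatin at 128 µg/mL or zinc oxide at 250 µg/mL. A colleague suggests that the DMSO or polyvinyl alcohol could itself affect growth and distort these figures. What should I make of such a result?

Let's follow each material from stock to plate reader. The zinc oxide starts at 40 mg/mL in 30 mg/mL polyvinyl alcohol, and the two dilute together. At 250 µg/mL zinc oxide, we therefore carry about 190 µg/mL polymer, or 0.019%. Some coats the particles and the rest stays dissolved. The coating may affect dispersion and hence potency, but this trace of a largely inert polymer will not stop staphylococci growing.

The DMSO stays in the broth at 1% or less, and at no more than 0.5% in the 128 µg/mL well if it dilutes with the drug. To explain our result, it would have to suppress most growth, which takes several times more solvent. At this level we expect a small shift in final density at most.

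Next we ask where the active materials go. Some atorvastatin may precipitate, while zinc oxide partly settles, partly dissolves and partly binds broth components. These losses lower exposure, so our concentrations are nominal, but they don't create inhibition.

Finally, the reader sees both cells and particles. Our matching blanks, incubated alongside, subtract the particle signal. Bacteria could alter particle clumping, but to fake 90% inhibition, that mismatch would have to cancel nearly all the turbidity of a grown culture. That is unlikely, although it could nudge a borderline well.

We should therefore read the result as real growth inhibition of both strains by atorvastatin and by this zinc oxide preparation. If these are the lowest concentrations reaching the threshold, we report MICs of 128 and 250 µg/mL by the 90% criterion, with the usual uncertainty of one two-fold step. Wells with 1% DMSO and 0.075% polyvinyl alcohol would cheaply document the point for your colleague, and we expect them to grow essentially normally. Claiming killing would require subculture.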